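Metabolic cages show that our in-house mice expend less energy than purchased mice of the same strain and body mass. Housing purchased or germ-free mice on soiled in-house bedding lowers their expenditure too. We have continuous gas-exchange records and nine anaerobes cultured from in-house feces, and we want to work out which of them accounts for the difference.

A quick screen in purchased or germ-free mice could wrongly clear the responsible organism. Suppose effect = driver × partner, each being 1 if present and 0 if absent. Bedding supplies both, giving 1. A pure driver in a host lacking its partner gives 0. An informative host therefore needs the partner without the driver.

To approach that state, durably abolish the trait in in-house mice with an antibiotic that spares part of their community. Withdraw it and add isolates singly. Using in-house controls, calculate restoration as (isolate − antibiotic-only) / (untreated − antibiotic-only).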